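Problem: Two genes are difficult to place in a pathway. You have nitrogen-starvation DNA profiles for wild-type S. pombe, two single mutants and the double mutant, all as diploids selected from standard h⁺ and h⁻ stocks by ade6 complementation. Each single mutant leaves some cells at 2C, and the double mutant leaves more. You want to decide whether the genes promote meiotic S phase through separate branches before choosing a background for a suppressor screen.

Rebuild all four genotypes as nonswitching, doubly drug-selected diploids before drawing the pathway. Your model assumes that cells remain at 2C because of their deletions. Conventional diploid cultures also contain cells expressing only one mating type, which should remain there anyway, and cells that mate and enlarge the higher peaks. If those proportions vary between cultures, they can create or conceal an apparent genetic interaction. A suppressor screen could then pursue a block that does not exist.

1. Begin with prototrophic mat1-P H1Δ17 and mat1-M H1Δ17 haploids. Mark the P locus with natMX and the M locus with hphMX, so that resistance to both drugs requires both alleles.
2. Place the relevant deletions in both parents using other markers. Add map3 and mam1 promoter reporters in different colors.
3. Cross on malt extract agar. A day later, streak on yeast extract agar with both antibiotics, and use the colonies before they overgrow.
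4. Grow overnight from OD600 0.025 to 0.3–0.5 in minimal sporulation liquid with nitrogen and without amino acids. After three nitrogen-free washes, starve at 0.5.
5. Verify that most cells turn on both reporters and that wild type forms spores by 24 hours without conjugating.
6. Repeat the time courses with clumps excluded. Use mei3Δ to define arrest at 2C and mei4Δ to define replication without sporulation. Look for septa and nuclear divisions, since mitotic cells also reach 4C.
7. Only then compare the double mutant with each single mutant. A reproducibly stronger defect is consistent with separate contributions. Screen in a background whose defect survives rebuilding.

Do not subtract a fixed background from the old profiles, because the affected fraction is not well measured. Continued switching is its probable cause but remains unproven. To check your old strains, introduce both reporters and compare the total starved population with the small cells expressing both.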